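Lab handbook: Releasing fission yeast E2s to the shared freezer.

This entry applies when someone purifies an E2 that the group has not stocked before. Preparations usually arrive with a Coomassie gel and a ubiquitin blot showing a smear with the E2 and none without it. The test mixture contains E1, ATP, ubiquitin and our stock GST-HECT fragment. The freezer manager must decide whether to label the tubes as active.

Our stock ligase is a truncated HECT, and at least one such construct can smear with an unchargeable E2.

1. Incubate the E2 with E1, ubiquitin and Mg-ATP. Require a shifted band that reductant removes, because this demonstrates a thioester.
2. Substitute an equal amount of folded catalytic Cys-to-Ala mutant in the ligase reaction, because this removes only the chemistry. Approve transfer activity only if the smear goes too.
3. For Ubc13, omit Mms2 during charging and run ligation with and without it. Check monoubiquitination and free chains, because activity need not produce smears.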